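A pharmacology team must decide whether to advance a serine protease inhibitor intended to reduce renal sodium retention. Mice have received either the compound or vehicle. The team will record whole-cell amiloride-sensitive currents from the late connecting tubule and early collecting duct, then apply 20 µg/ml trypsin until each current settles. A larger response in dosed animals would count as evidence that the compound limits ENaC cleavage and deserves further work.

**1. Why does the choice of late connecting tubule and early collecting duct matter?**

ENaC current in this region increases during recording even without trypsin. If dosing changes that run-up, a simple ratio could make the compound look effective for the wrong reason. In addition, trypsin's effect ordinarily reaches its maximum in 3–5 minutes and then wanes. Waiting for a settled current can therefore hide real activation, while weak responders that are watched longest gain the most drift.

**2. How should the team obtain a number fit for this decision?**

The essential measures are a common early endpoint and mock-exchanged cells from both dosed and vehicle animals.

First, protect every trypsin-free bath from contamination with 2 µg/ml soybean trypsin inhibitor. Run continuous two-minute cycles of washing out and reapplying 4 µM amiloride, verifying that washout is complete. Define ΔI as the difference between the current immediately before reapplication and the current under block.

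Collect two baseline cycles, with the second at −1 minute. At zero, change both solutions to ones containing trypsin, or perform the mock exchange in separate cells. Take the endpoint at +3 minutes and carry on beyond five. Then calculate:

R = ΔI(+3)/ΔI(−1)

Corrected effect = R of a trypsin-treated cell − mean mock R for its segment and dosing group.

This schedule has support from only one laboratory and was never compared with plateau readings. Check the peak in pilots, and make any shift for all groups in advance.

**3. What would support advancing the compound?**

Dosed animals should show a larger corrected effect, with trypsin traces pulling rapidly away from mock traces on a shared plot. Absolute currents should support the finding, because small denominators make ratios erratic. Little response in vehicle animals need not indicate assay failure. A positive outcome demonstrates more trypsin-activatable current, consistent with reduced cleavage, but gives no percentage of uncleaved channels.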